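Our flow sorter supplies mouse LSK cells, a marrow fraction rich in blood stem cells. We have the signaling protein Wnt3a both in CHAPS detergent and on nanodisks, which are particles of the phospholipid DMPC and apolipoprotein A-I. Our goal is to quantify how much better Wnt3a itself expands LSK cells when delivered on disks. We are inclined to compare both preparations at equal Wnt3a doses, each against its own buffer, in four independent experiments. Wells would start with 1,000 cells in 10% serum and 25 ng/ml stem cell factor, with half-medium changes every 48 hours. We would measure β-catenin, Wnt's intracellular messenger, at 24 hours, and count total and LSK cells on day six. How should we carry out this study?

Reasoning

Comparing each preparation with its own buffer sounds balanced, but what does each subtraction remove? CHAPS buffer contains the detergent, so that control accounts for the carrier. Disk buffer contains neither DMPC nor apolipoprotein A-I, so anything those do would be credited to Wnt3a.

Could they do anything to LSK cells? Apolipoprotein A-I with phospholipid is essentially reconstituted high-density lipoprotein. It draws cholesterol from membranes and supplies lipid, and membrane cholesterol influences growth factor signaling and proliferation in blood progenitors. Serum already contains lipoproteins, but cholesterol-free disks are particularly good acceptors, and feeding would replenish them. The effect could go either way. Just a twenty percent change in growth per day compounds to about threefold over six days, enough to pass for much better delivery.

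Would β-catenin separate the explanations? It would show that Wnt signaling is active at 24 hours, but not that this signaling caused the cell numbers on day six. Disks could deliver active Wnt3a and independently alter growth.

CHAPS can damage membranes, so might it handicap the comparison? Its matched buffer will reveal that and provide the appropriate baseline. Serum and stem cell factor also drive proliferation and differentiation, but they are shared by every well, and counting LSK cells alongside total cells distinguishes retention of the phenotype from general growth. Neither requires a change.

I would run the study with one added arm of empty nanodisks, prepared identically and matched for DMPC and apolipoprotein A-I at every dose and feeding. Within each of the four experiments, divide the LSK yield with Wnt3a disks by that with empty disks, and divide the yield with Wnt3a in CHAPS by that with CHAPS buffer. The ratio of those two gains, analyzed on a log scale, measures how much better Wnt3a itself performs on disks. I think an independent disk effect is a substantial risk, although its direction is uncertain, and without empty disks the intended number cannot be obtained.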